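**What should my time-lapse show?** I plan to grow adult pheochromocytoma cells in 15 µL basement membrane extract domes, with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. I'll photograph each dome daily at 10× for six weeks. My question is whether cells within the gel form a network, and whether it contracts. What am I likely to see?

**Best answer:** You're cropping your view to part of a culture, which misleads if something you mean to measure lies beyond the frame. Here, organoids can arise outside the dome from about day 14. Anyone after organoid yield must therefore image, feed and harvest with the whole well in mind, or risk missing them and counting the dome's dense cluster instead.

Your wells may grow those outside organoids too, but they can't change your answer, because everything you're asking about happens within the gel.

Expect a web at around three weeks and contraction into a dense cluster at around four, although the evidence is limited and some donors are slower. Keep your dome-only imaging, and record when each stage appears.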